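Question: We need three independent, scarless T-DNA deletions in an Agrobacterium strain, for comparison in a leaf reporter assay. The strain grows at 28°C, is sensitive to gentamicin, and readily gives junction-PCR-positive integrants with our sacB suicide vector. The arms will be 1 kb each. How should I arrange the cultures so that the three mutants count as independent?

Best answer: Every lineage depends on a donor recombining before it is diluted away, so the number of replicates is limited by that first event. In certain Agrobacterium strains it isn't recovered at all. Extra cultures and stronger counterselection are then wasted, and a replicating donor is the thing to try. But that concerns strains that don't supply true integrants, and yours supplies them readily with this vector. Conventional exchange is appropriate, and gives the scarless product you need.

Run three separate transformations, and take a verified integrant from each. Grow each without antibiotics, plate on sucrose, and screen the survivors by PCR across the deletion. Keep one confirmed mutant per lineage, since two from the same culture may be siblings.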